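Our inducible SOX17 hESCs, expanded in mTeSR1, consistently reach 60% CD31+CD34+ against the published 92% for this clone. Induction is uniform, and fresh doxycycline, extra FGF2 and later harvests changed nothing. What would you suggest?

I would move the cells from mTeSR1 to E8 for several passages before induction. Uniform SOX17 and no response to downstream changes suggest that the starting state is limiting.

1. Maintenance medium is my first suspect. Cells from mTeSR1 can stall around your level despite extra FGF2, while adaptation to albumin-free E8 can make conversion much more complete. The reason is unclear and the gain may vary by line, so keep an mTeSR1 control. Start with about three passages, and bank in E8 if it helps. Also ask the authors which matrix and passaging method they used, and match those if a gap remains.

2. Density at induction may differ. Match their confluence at passage and time since plating, then test half, standard and double the seeding density. Check that you also replate at lower density on day 2.

3. Your stock may have drifted. Compare an early vial or fresh cells from the authors, and check for mycoplasma and 20q11.21 gain.

Run the maintenance comparison from one split culture, induce in parallel and harvest on the same day, recording endothelial yield as well as percentage. Improvement after adaptation implicates culture conditions, while improvement only with a fresh vial implicates the stock.

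Add CD144, OCT4 and FOXA2 to see whether the negative cells are partly converted, still pluripotent or endodermal, and check your gates with fixed cells from the authors if available. Should you remain at 60%, CD34 bead enrichment is a practical fallback.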